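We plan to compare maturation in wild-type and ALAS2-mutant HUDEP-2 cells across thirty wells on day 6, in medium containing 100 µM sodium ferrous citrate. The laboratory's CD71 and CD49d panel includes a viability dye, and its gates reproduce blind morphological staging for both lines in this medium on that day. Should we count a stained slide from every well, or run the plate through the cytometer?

Dead cells binding antibody are the familiar concern, but the viability dye allows them to be excluded.

A subtler issue is that both indicators come from cells with one metabolic defect. Measurements open to a common error can agree falsely, as when two cryo-electron microscopy maps match in spurious detail, possibly because they share a model of molecular motion. In heme-deficient, iron-loaded erythroblasts, CD71 and CD49d can fall together although the cells are less mature, so gates borrowed from normal cultures may reverse the ranking.

That mistake requires the markers to have no support beyond each other. These gates already agree with morphology, which does not depend on either surface protein, and the calibration covers the very lines, medium and day proposed. Thirty more slides would repeat that work. Run the plate through the cytometer, gate on live single cells, and compare the stage proportions as usual.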